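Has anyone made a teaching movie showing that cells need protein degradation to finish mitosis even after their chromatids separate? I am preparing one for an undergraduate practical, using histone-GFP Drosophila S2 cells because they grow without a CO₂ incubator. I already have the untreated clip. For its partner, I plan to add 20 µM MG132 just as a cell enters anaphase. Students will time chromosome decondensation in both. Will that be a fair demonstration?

**Best answer:** Your clip would wrongly suggest that exit needs no further degradation, because S2 cells finish mitosis before MG132 takes effect. Dosing at onset suits human U2OS and RPE1 cells, but yours need a head start.

Mark plenty of metaphases, take baseline images, add 20 µM and leave it in. Film all positions every five minutes for at least two hours. Use cells that separate about 30–60 minutes after dosing, whose chromatids should stay condensed. Evidence for that window is thin, so check outcomes against onset times before the class.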